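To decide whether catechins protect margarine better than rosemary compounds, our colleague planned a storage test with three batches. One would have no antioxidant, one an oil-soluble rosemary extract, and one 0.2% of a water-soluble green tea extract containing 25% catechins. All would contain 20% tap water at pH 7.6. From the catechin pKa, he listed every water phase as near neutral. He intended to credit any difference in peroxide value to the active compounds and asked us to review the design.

His conclusion depends on the batches having similar pH, and they may be about three units apart. Oil-soluble rosemary extract should leave the water almost unchanged. The tea powder, however, is three quarters unspecified material, possibly including acid that keeps the catechins stable. Such a preparation can bring weakly buffered water to a little above pH 4, which the catechin pKa would never suggest. Since acidity alters metal solubility and catechin stability, it could change peroxide values too.

He should first dissolve the powder in his tap water at 10 g/L, which is the dose divided by the water fraction, and read the pH. The evidence for a large drop covers only one product, so this check matters.

If the pH falls, he should add an antioxidant-free batch acidified to the same value, and ideally an acidified rosemary batch. He can verify the match by melting samples at 80 °C and measuring the drawn-off water once it reaches room temperature. Comparisons at matched pH will then show what the tea extract contributes beyond acidity.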